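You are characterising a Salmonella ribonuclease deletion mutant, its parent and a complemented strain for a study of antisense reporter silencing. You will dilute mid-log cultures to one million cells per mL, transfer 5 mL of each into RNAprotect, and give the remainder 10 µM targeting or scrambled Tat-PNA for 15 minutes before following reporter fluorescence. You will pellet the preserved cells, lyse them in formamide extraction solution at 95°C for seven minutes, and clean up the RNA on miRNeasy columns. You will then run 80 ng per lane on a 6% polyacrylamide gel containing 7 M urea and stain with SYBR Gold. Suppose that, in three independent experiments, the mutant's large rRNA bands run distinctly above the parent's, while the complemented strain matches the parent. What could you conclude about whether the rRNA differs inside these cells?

A band that runs higher usually contains longer RNA, provided folding and loading are comparable. Hot formamide followed by 7 M urea leaves little room for a reproducible difference in folding, and equal loads of column-purified RNA make salt or overloading unlikely causes. A 6% gel compresses large RNAs, so I would not estimate their lengths closely, but compression would tend to hide a shift. The Tat-PNA cannot contribute, because I preserve these cells before adding it to the remainder.

Could the ribonuclease be cutting the parent's RNA after the cells break open? That matters because the complemented strain also contains the enzyme, so cleavage in the tube would give the same pattern in all three experiments, even if the living strains had identical rRNA. It would, however, require a period when the enzyme was active and had fresh access to the RNA. These cultures go straight into RNAprotect and are lysed in formamide at 95°C, with no lysozyme incubation or other gentle aqueous lysis. The cleanup is also denaturing and removes protein. I see little opportunity for an enzyme to convert most of the rRNA into discrete shorter species.

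The input is small, at five million cells, but growing Salmonella in that number should contain a few hundred nanograms of RNA, and 80 ng is ample for SYBR Gold. Poor recovery would weaken bands without moving them. An unrelated mutation is also unlikely, since restoring the gene restores the pattern.

A real length difference makes biological sense. Salmonella 23S rRNA commonly carries intervening sequences that RNase III removes, leaving fragments that stay together in the ribosome but separate on denaturing gels. Other ribonucleases trim precursor ends, and staining alone cannot tell me which step is affected.

I would conclude, with good confidence, that the rRNA differs inside these cells, with the mutant retaining longer species because normal processing depends on the deleted enzyme. Whether that dependence is direct, and whether it affects translation or silencing, remains open.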